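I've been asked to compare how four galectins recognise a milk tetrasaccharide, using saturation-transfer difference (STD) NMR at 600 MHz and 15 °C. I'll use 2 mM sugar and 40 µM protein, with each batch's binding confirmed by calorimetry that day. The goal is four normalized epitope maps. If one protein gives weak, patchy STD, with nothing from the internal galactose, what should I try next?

Dead protein would be anyone's first guess, but the calorimetry will cover that.

What bothers me is that I'd be seeing contact only through a signal with a further condition attached. Anything real that misses the condition gets filed as negative. I remember that α-synuclein seeds from mouse brain can go undetected in dividing reporter cells, possibly because their aggregates grow more slowly than division dilutes them.

For me, the condition is that the protons keep reasonably narrow lines. An internal galactose can broaden so badly on binding that it gives no STD, even at my 50-fold excess, probably because of exchange between free and bound states. Normalizing would promote a surviving peak to 100%, and I'd report a switch to terminal binding that might not exist.

Before spending more scans, then, I'll overlay each galectin's off-resonance spectrum with the free sugar's, using the same buffer, field and temperature and leaving the relaxation filter off. I'll check widths and heights for all assigned signals. Uniform broadening would send me to shimming, viscosity or aggregation. Severe, selective broadening caused by protein goes on the structure as probable involvement, with STD entered as unmeasurable. That galectin will get a qualitative description combining broadening with the remaining STD, and I'll compare percentages only among those that pass.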